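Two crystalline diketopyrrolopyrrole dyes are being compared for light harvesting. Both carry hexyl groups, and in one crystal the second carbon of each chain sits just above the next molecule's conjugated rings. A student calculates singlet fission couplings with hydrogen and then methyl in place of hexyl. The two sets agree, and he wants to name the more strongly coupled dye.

1. Why does that second carbon matter? Its hydrogens approach the neighbour's active orbitals. In perylenediimides, such chains can alter coupling up to roughly twofold and reverse rankings while scarcely changing excitation energies.

2. Does the agreement establish convergence? It does not, because both models delete the contact.

3. What should he calculate? He should keep at least ethyl, including every contacting atom, in the crystal geometry. Since the effect's size is uncertain for these dyes, he should check the coupling against full hexyl, extending the cap until they agree, before ranking.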